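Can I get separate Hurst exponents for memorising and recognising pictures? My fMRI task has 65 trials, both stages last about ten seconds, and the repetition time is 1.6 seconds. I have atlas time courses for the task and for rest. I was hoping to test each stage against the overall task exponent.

Stitching brief, onset-aligned BOLD segments together tends to push their exponent above the uncut task's, nearly to that of segmented rest. Your test would mistake this for cognition.

Join six volumes per trial for each stage, and build an equally long reference from shuffled six-volume rest chunks. Integrate each demeaned series, detrend quadratically within windows, and fit log root-mean-square residual against log window size over common small scales.

Compare these three slopes within each region, where differences can survive despite similar global means. Evidence is limited, so check the upward shift in your scans.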